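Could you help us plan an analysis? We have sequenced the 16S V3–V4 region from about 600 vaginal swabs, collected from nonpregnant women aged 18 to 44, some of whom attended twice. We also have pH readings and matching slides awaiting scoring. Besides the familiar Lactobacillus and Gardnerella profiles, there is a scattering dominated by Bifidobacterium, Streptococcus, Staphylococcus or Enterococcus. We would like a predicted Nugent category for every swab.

The usual approach is to turn taxa into morphotypes and sum their points, but it breaks down when Lactobacillus, Gardnerella and BVAB1 are all scarce. It awards four points for missing lactobacilli, ignores cocci, and predicts 4–6. Communities dominated by Enterococcus or Staphylococcus most often receive 0–3 instead. I would tie your predictions to how each subtype scores on real slides.

1. Harmonize your taxon names with the VALENCIA centroids. Using these fixed mean profiles prevents labels from shifting as you add swabs.

2. For every swab and centroid, compute Yue–Clayton similarity as θ = Σpq / (Σp² + Σq² − Σpq), summing over taxa, with p for the swab's proportions and q for the centroid's. Take the best match and examine weak or almost equal matches by hand. Dominant taxon will serve as a temporary grouping if you lack the centroids.

3. Leave IV-C split into C0 (mixed, with some Prevotella), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus). Pooling them hides their differences.

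4. Predict 0–3 for C2 and C4, accepting that some slides will exceed it. This is the change that matters most. Mark the remaining IV-C subtypes as uncertain until you have paired readings. Predict low for Lactobacillus dominance and high for profiles rich in Gardnerella or BVAB1.

5. Get blinded scores and cross-tabulate them by subtype, showing totals for both women and swabs. Revisit mismatches, tallying rods and cocci separately, before suspecting a laboratory mistake. When comparing publications, check whether their upper categories are 4–6 and 7–10 or 4–7 and 8–10.

6. Treat pH as supporting information only. Low scores in these subtypes need not come with low pH.

The C2 and C4 expectations rest on limited observations in nonpregnant US women, so your own table is an important check. They identify a likely category and do not establish that a participant is healthy.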